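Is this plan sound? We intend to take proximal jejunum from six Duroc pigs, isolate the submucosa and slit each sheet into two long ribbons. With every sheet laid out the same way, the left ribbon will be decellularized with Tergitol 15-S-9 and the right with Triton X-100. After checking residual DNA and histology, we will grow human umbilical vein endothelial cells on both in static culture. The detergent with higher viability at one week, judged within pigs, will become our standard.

The plan can pick the wrong detergent. This tissue has smooth and wrinkled regions lying side by side, and these cells can survive much better on the smooth one. To see what follows, write each reading as a sum:

viability = pig baseline + detergent effect + region effect + noise.

Let D be Tergitol's advantage over Triton, and let R be the advantage of smooth over wrinkled tissue. If the left ribbon is wrinkled, subtracting right from left removes the pig baseline and leaves

observed difference = D − R + noise.

Limited data put R at roughly 40 percentage points after a week, which can exceed D and reverse the sign. Averaging over more pigs shrinks the noise but leaves R untouched. Your quality checks give no protection, because both regions can pass the DNA limit and look alike in histology and collagen imaging. Why survival differs is unknown.

R drops out when both readings in the subtraction come from the same region, and that dictates the design.

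1. Remove the serosa and cut lengthwise along the visible boundary between smooth and wrinkled tissue.
2. Divide each region into pieces, and assign them to detergents at random within each pig and region. You now have four groups.
3. Seed all groups alike and follow them to day 7, since the day-1 ranking can reverse.
4. For each pig, average replicate pieces and calculate Tergitol minus Triton, once for smooth tissue and once for wrinkled.
5. For each region, report the mean of the six differences with its confidence interval. Keeping the two estimates apart also avoids assuming that D is equal in both regions.

If you have already used the ribbon layout, inspect photographs or leftover tissue and repeat any comparison in which detergent coincided with region. For these six pigs, switch to the four-group design.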